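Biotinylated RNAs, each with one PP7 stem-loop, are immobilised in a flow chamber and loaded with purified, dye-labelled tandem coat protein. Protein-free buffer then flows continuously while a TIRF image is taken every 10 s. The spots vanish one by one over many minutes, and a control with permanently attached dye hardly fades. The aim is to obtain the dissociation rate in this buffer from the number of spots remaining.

Spot counts reflect departures and arrivals: dN/dt = −kN + arrivals. In live cells, PP7 coat protein leaves within seconds and is replaced, so widely spaced frames confuse successive occupants and sub-second imaging is needed.

Here the flowing buffer contains no protein, which removes the arrival term. A spot lasting minutes is therefore one molecule, and 10 s sampling is ample.

Integrating gives N(t) = N₀exp(−kt). Fit this as usual, subtract the control's small bleaching rate, and report the inverse of the corrected rate as the mean dwell in this buffer.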